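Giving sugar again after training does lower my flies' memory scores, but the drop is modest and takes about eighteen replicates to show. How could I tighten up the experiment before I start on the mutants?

I would first make it a matched comparison, since variation between days and batches is often the biggest source of noise. Split each trained group into a sugar half and a mock half, do the same for the reciprocal odour group, and test them close together in randomised order. Give the mock flies identical transfers onto paper dried from water. Analyse the difference within each training batch, keeping about 50 to 100 flies per test so that splitting does not add counting noise.

Give the sugar in agar vials like those used for starvation, with no added odour, even if you also train in vials. Sugar in the T-maze or with a novel odour can leave the memory intact, so if you do either, change that before anything else. It is unclear which feature of the vial matters, so compare it with your current container.

Next, make sure that nearly every fly takes the sugar. Use the same sugar and concentration as in training, on evenly coated, fully dried paper covering most of the vial wall. Add blue dye in a spare group and check abdomens. If many are empty, fix access or starvation first. Standardise age, rearing density and time of day, with roughly 18 to 22 hours of starvation on 1% agar, and balance the odours so that naive flies split evenly.

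Then try to enlarge the effect with a small pilot. Compare your current exposure with five minutes or two separate two-minute feeds, at an early and a later time after training, though simply extending a feed beyond two minutes is unlikely to add much. Leave several hours before testing, ideally overnight. More sugar can also lower scores through satiety, so include a brief ordinary-food control and check that sugar preference at testing is unchanged. Confirm the best condition in fresh batches, because the winner of a pilot usually looks better than it is.

For the mutants, run background controls alongside and test the genotype by treatment interaction. A significant drop in controls but not in mutants is insufficient, and a low starting score can hide a drop. Detecting even complete loss of the effect takes about twice as many replicates per group as detecting the effect itself. If you still need eighteen after these changes, concentrate on a few strong candidates and budget accordingly.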